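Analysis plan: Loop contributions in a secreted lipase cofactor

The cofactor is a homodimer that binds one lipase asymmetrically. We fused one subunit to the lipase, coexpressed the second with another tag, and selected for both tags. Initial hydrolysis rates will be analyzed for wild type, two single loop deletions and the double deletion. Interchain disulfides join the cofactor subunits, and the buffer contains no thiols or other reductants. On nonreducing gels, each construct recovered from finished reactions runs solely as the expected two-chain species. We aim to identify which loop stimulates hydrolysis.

Rates will be attributed directly to the constructs as designed. That would be unsafe if a deletion allowed the unfused subunit to slip away and form wild-type dimers capable of concealing the defect. In these proteins the subunits are covalently joined and remain so through the reaction, which closes that route.

We will subtract spontaneous substrate hydrolysis from each initial slope and normalize to enzyme concentration. Technical replicates will be averaged within each preparation, and independent preparations will provide the estimate of uncertainty. Lipase alone will show the unstimulated rate.

The primary outcome for each single deletion will be its share of loop-dependent stimulation, calculated as (single − double)/(wild type − double) and reported with a 95% confidence interval.

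A share tightly estimated near one will be taken to mean that the deleted loop is dispensable under these conditions. A share near zero will identify a required loop. Intermediate shares for both mutants will indicate that both loops contribute, while two shares near one will indicate that either loop suffices.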